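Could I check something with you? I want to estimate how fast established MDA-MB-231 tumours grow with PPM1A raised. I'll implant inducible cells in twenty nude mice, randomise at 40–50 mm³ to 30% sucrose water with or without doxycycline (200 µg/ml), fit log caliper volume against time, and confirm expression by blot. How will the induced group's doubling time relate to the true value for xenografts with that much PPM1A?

A cell in a 40–50 mm³ tumour has already survived implantation and gained a blood supply when doxycycline arrives. The drug reaches it within hours of the mouse drinking, and PPM1A probably approaches a plateau over roughly two or three days. Until then, it grows much like a control cell. Including those days would slightly shorten the fitted doubling time, but matters little over several weeks. Drinking peaks at night, although drug retained in tissue and protein already made should carry the cell through the day.

The cell also experiences doxycycline itself, which can inhibit mitochondrial translation and slow proliferation. A mouse drinking roughly 5–10 ml of sweetened water takes in 1–2 mg daily, probably giving plasma concentrations around or below 1 µg/ml, much of it protein bound. Substantial growth inhibition generally needs sustained concentrations of several µg/ml or more. The cell should therefore see enough to operate the sensitive inducible switch, with little direct slowing. Both groups receive sucrose, so its metabolic effects are largely shared.

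Over the following weeks, a cell that silences the construct could outgrow its neighbours if PPM1A restrains division. However, growth from 50 to 800 mm³ is only four volume doublings, so a rare silent population would need a very large advantage to take over. Substantial escape would tend to appear as a steepening log-volume curve and weak expression in the final blot. Keeping doxycycline available until harvest ensures that the blot reflects the state in which the cells were growing.

The induced group's doubling time should therefore be close to the true value for xenografts with that much PPM1A under these conditions. It is best calculated as ln 2 divided by the slope of natural log volume against time, fitted from about day three of induction.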